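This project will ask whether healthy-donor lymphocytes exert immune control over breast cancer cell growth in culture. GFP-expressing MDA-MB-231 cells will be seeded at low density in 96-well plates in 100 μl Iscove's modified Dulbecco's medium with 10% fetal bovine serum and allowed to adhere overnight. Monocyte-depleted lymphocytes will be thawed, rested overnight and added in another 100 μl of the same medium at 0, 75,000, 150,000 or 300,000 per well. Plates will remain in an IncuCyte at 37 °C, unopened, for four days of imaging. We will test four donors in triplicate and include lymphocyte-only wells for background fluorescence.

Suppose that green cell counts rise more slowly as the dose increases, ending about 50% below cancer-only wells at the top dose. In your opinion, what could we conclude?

Green cell counts track the balance of cancer cell division and death, and the unlabelled lymphocytes do not contribute to them. Both populations share 200 μl of medium for four days, so could the lymphocytes simply be starving the cancer cells?

Iscove's medium is rich, providing about 5 μmol of glucose per well and abundant amino acids. The top dose is 1.5 million lymphocytes per ml, an ordinary culture density, and without added stimulation most will remain quiescent. At a rough few tenths of a picomole per cell per day, they would use around a tenth of the glucose or less. The alloreactive minority and the sparse cancer cells will use more, but depletion sufficient to halve the count is implausible.

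We could therefore conclude that these lymphocytes restrain MDA-MB-231 growth in a dose-dependent way, provided the trend holds across the four donors. NK cells and alloreactive T cells are the likely effectors. The lower count could reflect killing, cytokine-mediated slowing of division or both, and either is immune control in the sense the project asks about.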